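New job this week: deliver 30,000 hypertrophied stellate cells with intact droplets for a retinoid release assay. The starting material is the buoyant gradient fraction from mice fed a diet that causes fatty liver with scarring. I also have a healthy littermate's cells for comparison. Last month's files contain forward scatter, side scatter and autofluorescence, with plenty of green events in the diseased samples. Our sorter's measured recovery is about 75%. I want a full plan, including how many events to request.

The decision that matters most is where to stop on side scatter. Reaching for the most granular green cells would mainly give me opaque ones with diffuse fluorescence and no separate droplets. They pass a fluorescence purity check, so I need a microscope to choose the gate.

First, I'll fit a 100 µm nozzle and run at about 25 psi. I'll remove debris on logarithmic forward and side scatter, then exclude doublets. If the cells are hard to find, a SYTO16-stained aliquot will locate them.

Second, I'll switch side scatter to linear, which opens up the bands, and read it from the 561 nm laser if I can. That is a precaution against picking up droplet fluorescence excited at 488 nm. The other axis will be logarithmic green, excited at 488 nm and collected at about 513/26.

Third, I'll place the green floor above the littermate's cells and above the dim population, which has no visibly fluorescent droplets.

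Fourth, I'll split the bright cloud into medium and high scatter and sort a sample of each. Using phase contrast and green fluorescence, I'll score 100–200 cells per sample as intact, opaque or non-fluorescent. The intact fraction, f, is the number with fluorescence confined to distinct droplets divided by everything counted.

Fifth, I'll set a ceiling where opaque cells begin to dominate and collect the medium band, bringing the ceiling down if necessary. Support for this boundary is limited to one diet model and one sorter, so my own counts decide.

Sixth, I'll request at least N/(f × r) events, with N the intact cells needed and r the recovery. Assuming f is about one half, that is 30,000/(0.5 × 0.75), or 80,000. I'll update this with my actual f.

Finally, I'll recheck the collected cells and run the assay that day, as the opaque share grows in culture. Any whole-well reading will include some opaque cells.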